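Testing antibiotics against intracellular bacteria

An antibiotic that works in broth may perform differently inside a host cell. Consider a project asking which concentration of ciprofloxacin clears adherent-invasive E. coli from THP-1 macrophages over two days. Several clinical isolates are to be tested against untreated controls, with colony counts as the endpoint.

Most people would maintain gentamicin and plate lysates. Yet some isolates leave these macrophages alive, uncounted, even when overall viability appears normal.

Wash away both drugs, wait two hours in antibiotic-free medium, and plate supernatant and lysate separately. Release is the supernatant's proportion of all bacteria recovered.

Watch each isolate for division in that medium by microscopy, as optical density overlooks sparse growth. If it divides, shorten the wait, starting with 20 minutes and checking that release is still seen.

Wherever release is high, report it and do not score that concentration as clearing the infection.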